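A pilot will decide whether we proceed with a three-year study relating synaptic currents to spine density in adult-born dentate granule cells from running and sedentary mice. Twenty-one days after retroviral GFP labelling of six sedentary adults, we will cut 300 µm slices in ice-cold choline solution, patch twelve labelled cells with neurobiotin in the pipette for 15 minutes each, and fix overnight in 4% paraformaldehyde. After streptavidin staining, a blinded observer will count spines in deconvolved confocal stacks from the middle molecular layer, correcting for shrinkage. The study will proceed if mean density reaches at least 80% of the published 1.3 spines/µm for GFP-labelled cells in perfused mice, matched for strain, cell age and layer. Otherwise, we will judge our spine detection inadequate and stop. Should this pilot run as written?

The pass mark is 1.04 spines/µm, and it measures detection only if the patched dendrites really carry about 1.3. Strain, cell age and layer are matched, and shrinkage is corrected, so those are unlikely to undermine the comparison. Confocal imaging misses some spines, but a light microscopic benchmark shares that limitation. Sampling is tolerable too: assuming 20% variation between mice, six animals give a standard error near 8%, against a 20% margin.

The unmatched factor is what happens before fixation. The reference cells were fixed in place, whereas these will be chilled, cut, rewarmed and patched. Cold slicing and recovery can cause spine loss followed by excess spine formation within hours, with changes of tens of percent. Choline limits excitotoxicity but does not guarantee stable spine numbers, particularly in 21-day-old cells undergoing rapid spinogenesis. The recording lasts only 15 minutes, but the relevant interval includes all the time since slicing.

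Little change is needed to reverse the verdict. A method detecting only 70% of the spines visible to the reference method would pass if density rose to 1.49 spines/µm, an increase of about 14%. A method detecting 90% would fail after a loss of just over 11%. Neither change is certain, but nothing in the design excludes them, and more cells would not remove the bias. A false pass is a particular risk because it would launch three years of work with inadequate detection masked by newly formed spines.

The pilot should therefore not run as written, a judgement held with high confidence even though the size of any preparation effect is unknown. Add a few identically labelled littermates perfused at 21 days, and apply the 80% criterion to their GFP-labelled dendrites using the same imaging and blinded counting. Compare the patched cells with that group to measure separately how much slicing and filling alter the count.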